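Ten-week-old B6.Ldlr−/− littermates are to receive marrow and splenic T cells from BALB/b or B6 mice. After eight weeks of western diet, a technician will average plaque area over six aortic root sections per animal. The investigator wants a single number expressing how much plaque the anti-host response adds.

Let B be mean area with B6 marrow alone, G the shift from BALB/b background, T the general effect of added T cells, and A their alloreactive effect.

The planned groups differ by (B + G + T + A) − (B + T) = G + A. Negative G can apparently outweigh positive A, making BALB/b plaques smaller despite harm.

Instead, compare BALB/b marrow with and without T cells, which leaves T + A. The B6 pair only checks that T is near zero. Published results are mixed, so test in a pilot whether A is positive.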